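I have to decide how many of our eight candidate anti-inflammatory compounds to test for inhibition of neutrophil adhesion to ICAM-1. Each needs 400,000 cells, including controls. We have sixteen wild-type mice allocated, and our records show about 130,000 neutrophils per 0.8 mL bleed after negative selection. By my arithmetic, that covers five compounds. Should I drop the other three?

Pilot platelet depletion in your donors before dropping any compounds. Your arithmetic treats yield as fixed, but platelets often cling to mouse neutrophils and reduce their recovery, probably by getting them discarded during selection. A gentle spin cannot undo that binding.

If CD41 staining shows frequent aggregates among Ly6G-positive cells, seek approval to give a few mice anti-GPIbα, about 2 µg/g intravenously, alongside isotype controls. Treat them gently, since they will bleed easily. Collect terminal blood several hours to a day later, confirming with CD41 that platelets are down by more than 90%. Proceed if the ratio of purified to starting neutrophils improves and purity, viability, CD62L, CD11b and ICAM-1 adhesion hold steady. Platelets can support adhesion to immune complexes under flow, but do not assume your coating behaves likewise.

You need 3.2 million cells, so divide that by your new yield per mouse. A doubling would mean thirteen donors, plus the pilot animals. That gain is plausible but rests on little evidence, so finalize the panel after measuring it.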